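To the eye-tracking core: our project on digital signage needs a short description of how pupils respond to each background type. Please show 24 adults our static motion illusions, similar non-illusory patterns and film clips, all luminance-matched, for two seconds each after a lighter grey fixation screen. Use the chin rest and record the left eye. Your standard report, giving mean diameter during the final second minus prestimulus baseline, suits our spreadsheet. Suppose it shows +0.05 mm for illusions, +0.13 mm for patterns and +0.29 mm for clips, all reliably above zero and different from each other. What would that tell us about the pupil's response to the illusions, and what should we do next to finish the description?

Your participant's pupil begins each trial adjusted to the lighter grey screen. When the darker stimulus arrives, the drop in luminance favours dilation in every condition, so a positive value cannot by itself be credited to the content. Meanwhile, the onset of spatial contrast or motion can provoke a brief constriction, even without extra light. That typically starts after about a quarter of a second and can be deepest before the first second ends.

Our standard report discards that first second and averages the next. A value of +0.05 mm could therefore come from a small, steady dilation, from a constriction followed by recovery past baseline, or from a larger dilation that has faded. Those are different descriptions for your project. The illusions might even dilate the pupil as quickly as the patterns late in the trial, but from a deeper dip. Reliable differences between the means cannot separate these possibilities.

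The other steps worry me less. The chin rest limits changes in camera distance, and one eye suffices because healthy pupils move together. Gaze shifts can distort apparent diameter, particularly with clips, but that would not resolve the ambiguity within the illusion response. Luminance matching makes average brightness an unlikely explanation for the ranking. Fortunately, the omitted interval will already be in the recordings, so recovering it needs no more participants.

You could confidently say that pupils average 0.05 mm above baseline during the illusions' final second, less than for patterns or clips. Calling this simply weaker dilation risks missing an early constriction, which is plausible but unproven. Next, have us plot the full baseline-corrected time courses from the same recordings, with confidence bands, and write the description from those curves.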